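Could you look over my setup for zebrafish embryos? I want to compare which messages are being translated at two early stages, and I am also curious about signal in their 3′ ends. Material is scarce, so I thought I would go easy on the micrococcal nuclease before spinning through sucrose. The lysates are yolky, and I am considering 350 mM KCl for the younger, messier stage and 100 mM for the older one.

Footprint libraries contain whatever RNA survives the nuclease and travels with ribosomes, so anything affecting the digest can change them. In human U2OS cells, light digestion at 350 mM salt leaves more 3′UTR reads than at 100 mM, around a fifth of mRNA reads, while a harder digest leaves fewer. Your two buffers could create an apparent stage difference. That finding isn't established for zebrafish, and labs' results are mixed, so spend one pool of embryos checking.

Divide it before lysis. Try 100 U for 40 minutes at room temperature in each buffer, and 600 U for 2.5 hours in the saltier one, with samples under 1 ml. Spin them identically and sequence two libraries per condition. Pick the lower salt or harder digest if it trims the 3′UTR share by more than your paired libraries differ. If everything matches, try other doses, then stay with your normal digest if it still does.

Don't read 3′UTR counts as translation by themselves. Run both stages with a single salt concentration, detergent mix and digest.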